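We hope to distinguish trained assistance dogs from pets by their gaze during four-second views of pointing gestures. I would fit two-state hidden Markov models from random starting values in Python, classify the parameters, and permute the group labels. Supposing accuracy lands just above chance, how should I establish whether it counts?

Refit every model under 10 seeds chosen in advance, since permuting labels never repeats the fitting. For three-state SMAC with HMM fits to brief human gaze on film stills, scaled within condition and reduced to one component, seeds move accuracy several points and overturn weak significance. That isn't established for your dogs or software, but similar movement could erase your margin.

Keep preprocessing and classifier fitting within training data, and test every seed against the same 2,000 permutations by dog. Present all ten, calling the result fragile if significance comes and goes.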